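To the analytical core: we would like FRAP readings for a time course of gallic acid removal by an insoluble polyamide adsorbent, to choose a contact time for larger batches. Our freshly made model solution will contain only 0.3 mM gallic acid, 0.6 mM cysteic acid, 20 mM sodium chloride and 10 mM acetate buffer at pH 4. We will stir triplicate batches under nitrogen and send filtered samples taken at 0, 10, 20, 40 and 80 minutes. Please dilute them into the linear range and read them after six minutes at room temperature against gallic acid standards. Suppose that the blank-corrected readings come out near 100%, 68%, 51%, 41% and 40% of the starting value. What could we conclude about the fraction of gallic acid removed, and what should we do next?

Your readings would measure the reducing capacity left in solution, so converting them to gallic acid requires that nothing else in the filtrates contributes to or changes the response.

Cysteic acid is the obvious candidate, since it is present at twice the gallic acid concentration and absent from the standards. Unlike cysteine, however, its sulfur is already fully oxidized to a sulfonate. It cannot reduce the ferric reagent or regenerate oxidized gallic acid. The chloride is harmless at this level, and your dilute acetate buffer is close to the assay's own acetate medium at pH 3.6.

Gallic acid may not have finished reacting at six minutes, but samples and standards share the same timing, temperature and reductant, so the calibration still applies. Oxidation during stirring could mimic adsorption, but is unlikely in a fresh solution at pH 4 under nitrogen. The insoluble polyamide is filtered out before the assay, and any constant proportional loss on the filter cancels against your filtered starting sample.

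You could therefore read the decline directly as removal: about 100 − 68 = 32% at 10 minutes, 100 − 51 = 49% at 20, 100 − 41 = 59% at 40, and 100 − 40 = 60% at 80. The final solution would contain about 0.40 × 0.3 = 0.12 mM gallic acid. Doubling the contact time from 40 to 80 minutes gains only 60 − 59 = 1 percentage point, probably within the scatter of your triplicates.

We would run the assay as you propose and are confident in that interpretation. If those readings are obtained, use 40 minutes for the larger batches, with the same adsorbent dose per volume and comparable mixing, and expect roughly 60% removal.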